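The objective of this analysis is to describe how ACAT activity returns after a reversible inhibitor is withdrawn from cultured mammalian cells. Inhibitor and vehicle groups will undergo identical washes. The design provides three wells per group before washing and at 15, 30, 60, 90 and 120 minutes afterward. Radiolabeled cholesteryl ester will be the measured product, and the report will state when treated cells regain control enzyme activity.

Recovery will be estimated from lysates reconstituted in cholesterol-rich micelles. An intact-cell oleate pulse also responds to the cholesterol that accrues near ACAT during treatment, and therefore rebounds past vehicle. Scaling to protein, total cholesterol or triglyceride labeling leaves that bias in place, so any pulse data will be reported only as cellular flux.

Wells will receive 75 µL of lysis buffer (2.5% CHAPS, 1 M KCl, 50 mM Tris, 1 mM EDTA and protease inhibitors). A 10 µL aliquot will rest on ice for five minutes with 100 µL of 1.8 mM cholesterol, 9.3 mM taurocholate and 11.1 mM phosphatidylcholine. Reaction with about 10 nmol of albumin-complexed radiolabeled oleoyl-CoA will last exactly ten minutes at 37°C, followed by extraction, TLC and counting.

We will compute (sample dpm − blank dpm) ÷ (dpm per pmol × minutes × mg protein assayed) and report percentages of concurrent vehicle.

Acceptance requires linear product formation and dose-dependent inhibition in unwashed samples. K-604 inhibition withstands the detergent and dilution, but every other compound needs its own verification.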